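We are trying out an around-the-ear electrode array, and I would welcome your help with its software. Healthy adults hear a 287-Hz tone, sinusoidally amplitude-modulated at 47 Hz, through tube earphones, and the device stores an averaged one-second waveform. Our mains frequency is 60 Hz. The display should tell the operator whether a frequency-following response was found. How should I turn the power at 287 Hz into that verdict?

Have the software read 334 Hz as well. Modulation creates sidebands at 287 ± 47 Hz, and a healthy wearer's response may be measurable at one even when the carrier is buried in noise. The lower one, 240 Hz, is unusable because it coincides with a mains harmonic.

At both 287 and 334 Hz, divide power by the average of 20 adjacent bins free of hum and other responses. Display "present," with the frequency, if either ratio exceeds 4.05, which allows for two tests. The benefit on your array is unknown, so log how often 334 Hz alone passes.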